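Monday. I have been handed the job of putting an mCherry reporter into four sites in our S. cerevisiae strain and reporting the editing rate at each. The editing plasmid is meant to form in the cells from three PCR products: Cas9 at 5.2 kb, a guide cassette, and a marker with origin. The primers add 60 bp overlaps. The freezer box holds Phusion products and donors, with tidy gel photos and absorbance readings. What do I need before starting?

Nothing in the box tells me whether the Cas9 piece has its overlaps. Without one it would be about 1% shorter and look identical. The marker and origin could still circularize, giving me unedited colonies that I might blame on the locus.

So I will test the ends first. I need 20-mers matching the extreme tips of each piece, since the long primers would simply write the tails back on. I will re-amplify each purified fragment after dilution, with a blank and a finished plasmid if anyone has one.

If the plasmid gives a band and my fragment does not, I will return to the original template, amplify with PrimeSTAR GXL and test again. If neither does, my test needs work. I would change enzyme before padding primers or splitting the cassette. Slightly lower fidelity is acceptable, provided I sequence any plasmid we keep.

Then I will transform 50 fmol per piece with 500–1000 ng of donor and score edited over total colonies. Support for the truncation explanation is indirect, and passing only means that some molecules are whole, so I will also run junction PCRs on unedited colonies.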